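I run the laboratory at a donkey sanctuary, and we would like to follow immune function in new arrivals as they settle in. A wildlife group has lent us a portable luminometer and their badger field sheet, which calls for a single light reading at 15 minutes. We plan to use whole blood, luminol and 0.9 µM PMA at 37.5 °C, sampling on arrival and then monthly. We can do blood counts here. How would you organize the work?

Begin by recording full curves from a few donkeys for at least 90 minutes, and choose your routine duration from those. The field sheet suits badgers, which reach maximum output in about 10–15 minutes. Horses take nearer 50–60 minutes under your conditions. Donkeys may be similarly late, in which case one early reading would catch only the beginning of the burst, and a change in speed could masquerade as recovery.

Treat that as a possibility to test. The horse figure is itself tentative, and close kinship does not guarantee the same timing.

Within half an hour of collection, add 10 µl of heparinized blood and 10 µl of 10⁻⁵ M PMA to 90 µl of 10⁻⁴ M luminol. Prepare a buffer control, keep both tubes dark at 37.5 °C, and read at five-minute intervals. Continue past 90 minutes if necessary, until even the slowest donkey's signal is falling.

Use that duration at every visit, divide by the day's neutrophil count, and compare whole curves in a mixed model that accounts for repeated measurements of each donkey.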